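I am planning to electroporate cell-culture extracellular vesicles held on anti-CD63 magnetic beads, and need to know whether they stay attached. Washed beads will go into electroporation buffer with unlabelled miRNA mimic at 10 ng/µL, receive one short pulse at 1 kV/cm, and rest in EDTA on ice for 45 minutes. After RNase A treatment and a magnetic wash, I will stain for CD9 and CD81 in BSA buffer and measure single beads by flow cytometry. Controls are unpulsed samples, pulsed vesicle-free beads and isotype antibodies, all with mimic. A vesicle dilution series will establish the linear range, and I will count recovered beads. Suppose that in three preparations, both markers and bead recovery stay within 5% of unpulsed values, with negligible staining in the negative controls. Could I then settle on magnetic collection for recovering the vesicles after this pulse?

If the pulse stripped vesicles from the beads, the magnetic wash would remove them and the CD9 and CD81 signal per bead would fall. Your measurement is thus close to the thing you want to know. It could miss a loss if the signal were saturated, but your dilution series tells you whether you are reading in the linear range. It could also flatter you if only a well-coated minority of beads survived, but you are counting recovered beads as well.

Could something replace the lost signal? Electroporation can release metal from electrodes and precipitate nucleic acid, which notoriously mimics RNA loading. Your mimic is unlabelled, though, so precipitates have no label of their own to contribute. They would have to trap antibody or make the beads sticky, and that should show in the pulsed vesicle-free beads or the isotype samples, both of which contain mimic. Gating on single beads deals with clumps. A pulse might also expose extra epitopes, but it would be a considerable coincidence for that to cancel a real loss to within 5% for two markers in three preparations.

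The physical expectation agrees with such a result. A short pulse at 1 kV/cm induces only a small voltage across something as tiny as a vesicle, and each vesicle can be held by several antibodies. Those bonds do not generally need divalent ions, and RNase A does not digest them. Some vesicles might detach and rebind during the 45 minutes on ice, but they would still be collected, which is your practical concern.

The staining cannot tell you whether the mimic entered or whether the vesicles kept their contents, since membrane carrying these markers would stain either way. Those are separate questions from whether the magnet brings the captured material back.

So yes, with those results I would settle on magnetic collection for this pulse and buffer, without adding further controls. You could be quite confident that the captured vesicles are recovered about as well after pulsing as they are without it.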